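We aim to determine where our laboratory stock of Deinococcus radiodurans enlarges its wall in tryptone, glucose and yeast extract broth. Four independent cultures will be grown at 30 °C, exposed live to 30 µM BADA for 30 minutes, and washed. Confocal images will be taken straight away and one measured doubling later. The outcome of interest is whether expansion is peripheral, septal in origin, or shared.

Under these conditions, BADA marks peripheral wall while septa stay essentially blank despite growing. Intensity therefore cannot rank growth, and our endpoints will be lengths.

Nile Red will outline the unlabeled wall. Using newly separated pairs at both times, we will compare a starting cell's green arc and red-only septum with the green and red-only arcs surrounding two daughters, excluding their newest partition. Assuming the label remains fixed, whichever region lengthens has expanded, as assessed by Mann–Whitney tests. Since documentation of blank septa is sparse, each culture's baseline images must confirm them.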